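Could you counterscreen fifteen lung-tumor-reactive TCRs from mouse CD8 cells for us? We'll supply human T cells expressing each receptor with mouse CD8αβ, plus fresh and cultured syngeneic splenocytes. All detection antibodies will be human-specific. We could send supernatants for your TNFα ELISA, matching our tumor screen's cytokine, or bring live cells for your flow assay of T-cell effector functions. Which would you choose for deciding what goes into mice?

Happy to help. Splenocytes make TNFα themselves, but your human-specific antibodies dispose of that worry.

What gives me pause is passing candidates on the absence of one product. A test that depends on an additional process is blind to activity that doesn't engage it. Some amino-acid-activating enzymes look inert by isotope exchange, probably because that method needs the reaction to reverse, although a forward-only assay shows them working.

Your ELISA needs recognition to proceed all the way to cytokine release. Tumor cells manage to trigger that, but normal cells may not, probably because they present less antigen. The error would run towards false reassurance, sending self-reactive receptors into mice as tumor-specific.

Bring live cells, so that we can measure CD107a degranulation alongside intracellular TNFα. With CD8-derived receptors, CD107a can be unmistakable on splenocytes while TNFα is barely above background, though the frequency of such misses is unknown. We'll add anti-CD107a immediately because its surface exposure is brief, add brefeldin A and monensin at one hour, and stain at five. Please include several irrelevant TCRs. We'll flag any receptor reproducibly three control standard deviations above background on either marker, and provisionally pass only those negative on both in a run with working controls.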